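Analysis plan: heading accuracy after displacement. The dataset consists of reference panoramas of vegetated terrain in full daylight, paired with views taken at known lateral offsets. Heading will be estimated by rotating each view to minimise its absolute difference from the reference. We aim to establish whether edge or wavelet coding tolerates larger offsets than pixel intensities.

A quick comparison against raw greyscale would credit feature extraction for gains that sky removal alone can deliver, because edges and wavelet details already suppress uniform sky. We will therefore zero the sky in both views, confirm that skyline contrast drops, and require encodings to outperform this baseline. At 1°/px, that change can move pixels from near the bottom to alongside edges and above wavelets. Evidence being thin, we will check at 0.5, 1, 2 and 4°/px, expecting wavelets to benefit from fine detail and to lose that benefit with blurring.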